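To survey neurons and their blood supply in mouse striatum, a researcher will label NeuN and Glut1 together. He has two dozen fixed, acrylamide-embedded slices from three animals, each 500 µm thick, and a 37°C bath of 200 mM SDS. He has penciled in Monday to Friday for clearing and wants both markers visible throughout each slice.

Deep fluorescence requires an antibody both to arrive and to find a recognizable target. Transparency establishes neither. Because SDS opens tissue while probably degrading epitopes, useful exposure has an optimum, typically one to two days, with labeling receding by three. Each epitope responds differently, so each needs measuring. He should compare those three durations using one-day stains and identical imaging, plot object intensity minus background against depth, and select the time that keeps both markers bright and above half-maximum farthest in. Reports elsewhere disagree, making this local check necessary.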